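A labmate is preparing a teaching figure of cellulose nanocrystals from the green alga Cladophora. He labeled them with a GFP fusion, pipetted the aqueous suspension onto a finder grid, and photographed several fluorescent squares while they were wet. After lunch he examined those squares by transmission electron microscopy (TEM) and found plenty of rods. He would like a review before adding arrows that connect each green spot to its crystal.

The arrows would be unreliable. His grid dried between the pictures, and retreating water can drag crystals around and pile them together. Finding the same square therefore does not mean finding the same crystals, even with marker beads. Drying before the first picture would cost much of the fluorescence, and doing TEM first would cause beam damage.

The change that matters is to immobilize the crystals in gelatin from the outset. At about 1%, it keeps them spread out and fluorescent, contributes no noticeable glow, and still lets TEM show them.

1. Adjust the crystals to 0.002 mg/mL. Label any fresh material with 0.05 mg/mL GFP-fused carbohydrate-binding module for 30 minutes at room temperature.
2. Add an equal mass of 2% gelatin, using roughly 50 µL of each liquid. Food-grade gelatin is adequate.
3. Keep the tube at 45 °C for 15 minutes and let it come back to room temperature.
4. Rest 5 µL on a Formvar/carbon finder grid for 2 minutes before blotting away the surplus.
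5. Go directly to widefield fluorescence with a GFP or FITC filter. Map landmarks at 10× and photograph spots with a 40×/0.95 air objective, staying clear of the bars and their background.
6. When the grid is dry, find those spots by TEM. Do not wash or stain it, since added liquid could free the crystals.

He should draw arrows only where groups of spots and rods form the same pattern. Light cannot separate objects closer than roughly 200 nm, so only TEM can justify calling one a single crystal. Crowded spots call for dilution, and murky micrographs call for better blotting.

Experience with this technique is slight and concerns bacterial cellulose, so that pattern check is essential for algae. He should also view a gelatin-only grid. Any sizes in the caption should come from a separate, negatively stained grid without gelatin, because crystals can measure longer in gelatin.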